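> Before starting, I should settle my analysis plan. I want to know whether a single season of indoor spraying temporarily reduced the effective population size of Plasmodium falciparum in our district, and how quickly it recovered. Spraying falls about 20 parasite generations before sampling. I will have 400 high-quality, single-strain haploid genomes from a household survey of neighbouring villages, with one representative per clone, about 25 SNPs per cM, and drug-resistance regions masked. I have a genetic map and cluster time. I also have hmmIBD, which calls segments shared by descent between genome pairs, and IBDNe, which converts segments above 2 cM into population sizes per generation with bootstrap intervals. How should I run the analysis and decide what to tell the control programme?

I need to know whether one season can leave a readable mark. At perhaps two months per parasite generation, spraying covers about two or three generations. Segments from ancestors 20 generations back have passed through 40 meioses and average 2.5 cM, close to my cutoff. Still, 2 cM holds about 50 SNPs, and 400 genomes give nearly 80,000 pairs, so I should have plenty of segments. Single-strain genomes remove phasing trouble, and masking handles the obvious sweeps.

Dating those segments is harder. Their lengths are roughly exponential, so a 2.5 cM segment could easily be 10 or 50 generations old. What accumulates is coalescence, at a rate of 1/N per generation. A fivefold reduction for two generations adds 8/N, but so does a halving for eight generations. Centred on the same date, those histories give almost identical length distributions, although their recovery times are quite different. I also know that IBDNe smooths across generations, so its recovery slope could mostly reflect the fitting, and bootstrap intervals would not expose that bias.

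Could I at least trust the presence of a dip? Not automatically. Household sampling captures relatives from local transmission chains, even with clones removed, which can mimic a recent decline. Selfing makes some meioses ineffective, shifting apparent dates towards the present. A real crash might be flattened, while an unrelated wobble lands near generation 20.

I will therefore spend cluster time on simulations before looking at the real curve. I will simulate no reduction, brief crashes and longer shallow declines, using my map, marker density and household sampling across plausible population sizes, selfing and migration. Each replicate will go through hmmIBD and IBDNe unchanged, and I will interpret a real dip only if that pipeline reliably separates sprayed from unsprayed histories.

I am unsure whether a reduction will be detectable, but fairly confident that recovery speed will not be. Unless the simulations surprise me, the programme should hear that this survey cannot time recovery, and that a flat curve would not mean spraying failed.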